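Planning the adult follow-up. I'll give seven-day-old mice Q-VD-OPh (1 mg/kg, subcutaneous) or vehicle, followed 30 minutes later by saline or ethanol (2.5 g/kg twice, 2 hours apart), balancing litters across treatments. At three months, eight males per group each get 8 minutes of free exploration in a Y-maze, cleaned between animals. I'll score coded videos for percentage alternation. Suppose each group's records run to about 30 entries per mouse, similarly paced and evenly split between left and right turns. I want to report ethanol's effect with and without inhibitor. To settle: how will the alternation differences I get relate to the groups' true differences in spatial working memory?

The main thing to consider is whether anything besides memory could move the score. Visiting three different arms in succession means turning the same way twice, so a mouse that circles can alternate without remembering anything. However, a memoryless mouse with a 60:40 turning preference scores only 52%, and it takes about 70:30 to reach 58%. Your even split argues against this. Strong left and right turners could cancel within a group, but that would require marked individual biases that also differed by treatment. Nothing here suggests that, and your entry sequences will show it if present.

Differences in activity could also matter, since slower mice must remember for longer between choices and reluctant explorers provide few choices to score. With about 30 similarly paced entries in every group, neither is a credible explanation for a difference.

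The remaining limit is resolution. Thirty entries give 28 overlapping triplets, implying roughly nine percentage points of sampling noise per mouse. With eight mice per group, the standard error is roughly 4.5 points for a two-group difference and 6.5 for the difference between the two ethanol effects, before adding biological variation. Healthy mice typically score around 65–70%, against 50% by chance when same-arm returns are excluded, so a large deficit should show, while partial rescue may remain unresolved.

Your alternation differences should therefore track the true working memory differences in direction and approximate order, within that noise. Report them as percentage points of alternation, since they are not proportional measures of memory lost and will compress near chance. Give ethanol minus saline under vehicle and under Q-VD-OPh, together with the interaction and its confidence interval. A deficit that is demonstrably smaller with the inhibitor supports protection of spatial working memory in these males.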